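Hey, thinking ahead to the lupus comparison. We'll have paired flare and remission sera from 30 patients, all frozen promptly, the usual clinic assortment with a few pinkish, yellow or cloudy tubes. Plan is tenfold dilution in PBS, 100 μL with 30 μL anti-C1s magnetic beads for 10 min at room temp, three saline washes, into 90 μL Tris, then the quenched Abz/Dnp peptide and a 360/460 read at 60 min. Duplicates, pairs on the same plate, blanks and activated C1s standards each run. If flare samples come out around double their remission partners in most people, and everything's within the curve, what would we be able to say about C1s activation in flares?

A fluorogenic protease assay is calibrated on purified enzyme in clear buffer. It relies on light passing freely through the well and on the intended enzyme being the one that cuts the peptide. Clinical serum guarantees neither: haemoglobin and bilirubin absorb near these wavelengths, lipid scatters light, and other proteases are present. Here, however, the serum is diluted tenfold, C1s is captured, and the beads are washed three times before substrate is added. Even if each step left a generous tenth of the liquid behind, soluble interferents would end up roughly ten thousandfold below their serum concentration. To create the result, the remainder would have to shift the signal twofold according to disease state in most pairs. A few pink, yellow or cloudy tubes cannot plausibly do that.

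Calibration also assumes that enzyme activity in the sample is reasonably represented by what reaches the beads. In serum, C1 inhibitor covalently inactivates much of the C1s that becomes activated, and those complexes will not cleave the peptide. The readout is therefore recoverable active enzyme, which reflects both activation and inhibition. Immune complexes could also continue activating C1 during clotting. Prompt freezing and matched clotting times limit handling differences, and any remaining contribution would still reflect greater classical pathway activating capacity in flare serum. These points limit claims about absolute circulating concentrations, but give little reason to doubt the paired difference.

The supported conclusion would be that serum active C1s is about twice as high during flares as in remission in most of these patients, consistent with increased classical pathway activation. It should be reported as the within-patient ratio of concentrations from the standard curve. The result would not by itself show that total C1s doubled, that activation in tissues doubled, or that C1s causes flares.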